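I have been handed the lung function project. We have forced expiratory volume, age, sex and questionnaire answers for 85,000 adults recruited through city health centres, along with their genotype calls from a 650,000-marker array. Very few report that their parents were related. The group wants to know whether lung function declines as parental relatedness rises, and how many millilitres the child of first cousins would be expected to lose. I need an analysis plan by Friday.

The choice that matters most is how I measure inbreeding. My reflex is F_UNI, since it needs no tuning, but it tracks common SNPs, and the harmful recessives appear to be mostly rare. Those become homozygous inside long runs of homozygosity (ROH), where both copies descend from one ancestor. Chance homozygosity elsewhere acts as measurement error, leaving a slope of about var(F_ROH)/var(F_UNI) times the F_ROH slope. Our outbred cohort is especially vulnerable, whatever its size. I will use F_ROH, the genome fraction in long runs.

1. I will take called autosomal genotypes, separately by ancestry, with no imputation or linkage disequilibrium pruning. I will drop SNPs below 5% minor allele frequency, and SNPs or people with over 3% missingness.
2. I will run PLINK with `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
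3. Each person's total ROH kilobases divided by 3,000,000 gives F_ROH.
4. I will regress volume on F_ROH, age, sex and ten principal components, then multiply the slope by 0.0625 for the cousin figure.

I should warn the group that the interval may be wide, since the slope's standard error is about residual SD/(√N × SD(F_ROH)).

Labs disagree about these estimators, so I need my own checks. I will get F_UNI from `--ibc`, see whether its slope shrinks as predicted, and fit both together, expecting F_ROH to keep most of the effect. Next I will jointly fit the fractions in 1.5–5 Mb runs and longer runs, plus outside homozygosity (the `--het` coefficient minus F_ROH). I expect two similar slopes and one near zero. An effect only in the longest runs could mean social confounding.

Finally, I will check linearity across F_ROH bins and try adjusting for education and religiosity, remembering that inbreeding may itself affect education. A within-family regression would help too, but needs very many siblings.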